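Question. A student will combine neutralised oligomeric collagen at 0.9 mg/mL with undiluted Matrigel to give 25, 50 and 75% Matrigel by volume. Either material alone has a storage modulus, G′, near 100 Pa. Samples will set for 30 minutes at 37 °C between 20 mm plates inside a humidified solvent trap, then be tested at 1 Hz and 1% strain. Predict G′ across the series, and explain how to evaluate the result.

Model answer. Drying often distorts measurements on small, warm gels, but the solvent trap guards against it. More relevant is that each component acts as the other's diluent. Removing material from a network removes both strands and the junctions through which the remaining strands carry load, so modulus commonly scales as the square of concentration or more steeply.

At equal volumes, the collagen and Matrigel would each retain only a quarter of their stiffness under a square law. Together they would give about 50 Pa, so predicting a flat line at 100 Pa would overestimate the middle of the series.

The actual shape cannot be derived from scaling alone. G′ holds at about 25% Matrigel, where the square law predicts softening, and lies below both pure gels at 50% and 75%. Dilution and loss of fibril connectivity probably outweigh reinforcement, though their shares are unknown and the pattern rests on slender evidence.

The student should run at least triplicates from one Matrigel lot and compare them with a rough dilution-only baseline, G′ = Gc(1−f)^a + Ge·f^b. Here f is the Matrigel fraction, Gc and Ge are the pure moduli, and the exponents come from log-log fits to each component's dilution series. Points above this unvalidated baseline suggest reinforcement, and points below it suggest interference.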